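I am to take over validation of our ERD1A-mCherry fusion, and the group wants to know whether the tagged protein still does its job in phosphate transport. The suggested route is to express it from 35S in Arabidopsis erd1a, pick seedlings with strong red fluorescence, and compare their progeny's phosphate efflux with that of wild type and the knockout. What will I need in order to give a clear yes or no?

I should drive the fusion from ERD1A's own promoter and base my answer on efflux from those lines. The GFP version restores wild-type release that way, so it gives me a positive control for the mCherry version.

The suggested route cannot give me a trustworthy no. Even functional ERD1A-GFP, when strongly expressed from 35S, leaves seedlings releasing double or triple the normal phosphate. The knockout releases about double. If my reddest line did the same, I could not tell a damaging tag from an excess of good protein. Nor could I take healthy growth as proof of normal flux, since those overexpressers grow well.

So I will reclone, recover several independent lines and confirm expression, without rejecting plants just for being dim. Wild type, erd1a and the native-promoter GFP line will go into every efflux run.

If the mCherry lines release wild-type amounts, I will approve the fusion. I will redesign it only if they express it and still release excess phosphate while the GFP control reads normal.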